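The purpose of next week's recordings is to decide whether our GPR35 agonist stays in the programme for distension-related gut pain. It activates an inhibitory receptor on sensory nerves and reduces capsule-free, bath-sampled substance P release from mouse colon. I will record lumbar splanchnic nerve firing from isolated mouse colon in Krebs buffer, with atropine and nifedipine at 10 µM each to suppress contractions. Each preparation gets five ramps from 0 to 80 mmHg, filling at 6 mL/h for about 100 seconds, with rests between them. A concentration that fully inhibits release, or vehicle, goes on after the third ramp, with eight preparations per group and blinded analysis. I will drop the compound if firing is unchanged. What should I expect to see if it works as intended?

Substance P release and nerve firing are different outputs of the same ending. Release depends steeply on calcium entry, so an inhibitory receptor can shut it down through a modest effect on calcium channels. Distension generates spikes through mechanically gated channels and sodium channels, which can keep working when release has stopped. Firing would fall only insofar as released peptide feeds back on the nerve, or the receptor separately lowers excitability.

In healthy colon, that feedback is probably a small part of the ramp response. If nine tenths of firing is directly mechanical, complete inhibition of release removes only a tenth. Assuming a standard deviation of 15% in normalised responses, eight preparations per group can reliably detect a difference of a little over 20%. A compound doing exactly what was intended could therefore look inactive.

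The bath additives could narrow the gap further. Nifedipine at 10 µM does not act solely on muscle, since sensory neurons also have L-type channels that can contribute to peptide release. It also removes the contractions through which substance P can indirectly excite afferents. Both groups would then have lost part of the pathway before the agonist arrived, and a vehicle comparison would not reveal this.

Rundown across ramps is less troubling, because three initial ramps and matched vehicle preparations account for it. The filling rate delivers about 0.17 mL over 100 seconds, and 80 mmHg is well into the noxious range, so the stimulus should recruit the relevant fibres.

Little or no change in firing is the more likely result even if the compound works, and the risk is discarding it on a false negative. A clear reduction would be encouraging, but an unchanged response should not end the programme. Base that decision on whether it prevents the increase in distension firing caused by a peptide-releasing stimulus, such as a TRPA1 agonist, after confirming that an NK1 antagonist reduces that increase in the same buffer.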